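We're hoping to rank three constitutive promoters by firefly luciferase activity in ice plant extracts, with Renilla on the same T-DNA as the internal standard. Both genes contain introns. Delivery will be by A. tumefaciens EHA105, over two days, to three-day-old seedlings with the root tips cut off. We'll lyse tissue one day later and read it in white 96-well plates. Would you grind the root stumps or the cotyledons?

One of your candidates is attractive only because it lies next to the injury. Proximity is weak evidence when a response depends on both a stimulus and a tissue able to respond, since the two needn't be in the same place. Where they are separate, a nearby sample gives mostly background.

For you, that could mean both luciferases reading close to the blank in root stumps. Renilla corrects for uneven delivery, but it can't rescue a sample with next to no expression. You would be dividing noise by noise, and might call all three promoters weak or put them in an arbitrary order.

Grind the cotyledons. In young ice plant seedlings, EHA105 produces expression mainly in that organ, and none that GUS staining can detect in roots. Differences in tissue susceptibility may explain this, though that is unproven. Carry on removing the tips, because it lifts the share of positive seedlings from roughly two thirds to over four fifths.

Check the distribution by staining some whole seedlings given intron-containing GUS on the same day. At harvest, discard the roots and hypocotyls, and blot and freeze equal numbers of cotyledon pairs per replicate. Make sure that Renilla is well above the blank in each pool, and report the ranking as one for cotyledons.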